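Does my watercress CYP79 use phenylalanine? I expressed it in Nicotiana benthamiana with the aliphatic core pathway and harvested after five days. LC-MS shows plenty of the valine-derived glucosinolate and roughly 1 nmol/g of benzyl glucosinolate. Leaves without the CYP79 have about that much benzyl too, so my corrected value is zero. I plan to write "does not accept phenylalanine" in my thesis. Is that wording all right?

Best answer: Write "unresolved" for now. Your correction assumes that the leaf keeps making its own benzyl glucosinolate while your enzyme works. A highly active CYP79 can make that background undetectable, so your enzyme's contribution could be anywhere from zero to the full 1 nmol/g. More leaves won't narrow that down.

Infiltrate your candidate, the no-CYP79 mix and CYP79D2 side by side, with identical downstream genes and strain doses. CYP79D2 uses valine and isoleucine, so it shows what happens to benzyl background when an unrelated enzyme is active. Put all three in your table unsubtracted, with detection limits.

If CYP79D2 is about as productive as your enzyme and loses the benzyl peak while yours keeps it, you have a hint of weak phenylalanine use. Follow it up by giving microsomes phenylalanine alone and looking for the oxime. Don't subtract the CYP79D2 value either, since the effect is thinly documented and may differ between enzymes.

Before excluding phenylalanine, also try the aromatic core genes. The downstream set can shift a product severalfold.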